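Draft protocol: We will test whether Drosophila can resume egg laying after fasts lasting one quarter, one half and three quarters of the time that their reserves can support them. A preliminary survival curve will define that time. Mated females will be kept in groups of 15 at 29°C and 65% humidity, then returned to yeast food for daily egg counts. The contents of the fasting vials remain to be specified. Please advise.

Comments: Every treatment is scaled to a reference time that is assumed to depend on fuel alone. Yet removing a diet also disturbs conditions unrelated to fuel. If those hasten death, the reference comes out short, and every fraction of it inherits the error.

The customary PBS agar would have this effect, since flies on it can die before their reserves are due to run out. Your three-quarter group could be less depleted than its label implies, and you might never test recovery from the late lipid changes seen after about day five.

The holidic diet's mineral base extends survival, with an upper range near ten days. The reason is undetermined and the evidence too slight to supply a conversion factor, so measure the reference directly:

1. Autoclave 20 g agar in about 850 mL purified water and cool to 60°C.
2. Add 100 mL sterile holidic acetate buffer, then the calcium, magnesium and trace metal stocks at the published amounts. Make up to one litre with water.
3. Compare survival on this medium, PBS agar, water agar and a pH-matched mineral medium lacking acetic acid. Transfer every second day and count deaths twice daily.
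4. Measure triglyceride and glycogen near death to see whether the stores are spent.
5. Set the three fasts from the mineral medium's curve, and carry them out on that same medium.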